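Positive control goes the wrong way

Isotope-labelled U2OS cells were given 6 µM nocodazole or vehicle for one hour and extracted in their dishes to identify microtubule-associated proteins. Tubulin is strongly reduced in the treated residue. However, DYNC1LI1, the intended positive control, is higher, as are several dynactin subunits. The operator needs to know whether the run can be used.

The run is probably sound. Swapped labels would have reversed tubulin too. Nocodazole can move dynein to the nuclear envelope, where it survives extraction, so its signal reflects what retained structures gained minus what microtubules lost.

1. Judge the treatment by depletion of tubulin together with EML4 or MAP4.
2. Remove dynein from both the positive controls and any normalisation set, then recalculate normalised log2(nocodazole/vehicle) across replicates.
3. Look up BICD2 and LIS1. A shared rise with dynein and dynactin favours relocation of the machinery.
4. Stain DYNC1LI1 in four samples: vehicle and drug, each fixed with or without prior extraction. A nuclear rim that brightens with drug and persists through detergent supports the diagnosis.
5. Measure the increase by western blot, since it may depend on cell type and cell-cycle stage.

If the controls pass, keep depleted proteins as candidate binders and list increased ones separately for imaging. Do not label the latter as non-binders. Movement of dynein's partners is partly inferred, so stain any whose location matters to your conclusion.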